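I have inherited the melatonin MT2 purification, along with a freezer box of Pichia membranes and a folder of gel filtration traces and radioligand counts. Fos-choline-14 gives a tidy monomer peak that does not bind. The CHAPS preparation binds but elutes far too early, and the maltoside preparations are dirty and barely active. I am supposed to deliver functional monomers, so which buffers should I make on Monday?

I'll combine the two. My instinct is to load up on gentle CHAPS and taper off Fos-choline-14, but CHAPS-rich mixtures bring oligomers back. Fos-choline-14 provides the micelles, so CHAPS can protect binding far below its own critical micelle concentration of about 0.5%.

I'll extract with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v), then run both columns in 0.1% of each, never letting CHAPS outweigh its partner. These amounts are established only for MT1, so I must check that my monomer fractions bind. If they need tuning, I'll change only CHAPS.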